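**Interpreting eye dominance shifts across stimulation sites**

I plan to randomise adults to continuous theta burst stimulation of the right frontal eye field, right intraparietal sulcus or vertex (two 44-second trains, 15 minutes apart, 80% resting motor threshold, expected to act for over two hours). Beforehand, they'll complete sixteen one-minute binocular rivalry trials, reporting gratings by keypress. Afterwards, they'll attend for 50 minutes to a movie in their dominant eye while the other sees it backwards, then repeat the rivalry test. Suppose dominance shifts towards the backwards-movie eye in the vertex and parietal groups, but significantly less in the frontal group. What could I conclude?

Theta burst stimulation of this kind tends to reduce the excitability of the targeted cortex, here throughout both the movie and the second rivalry test. Rivalry measures eye dominance as the balance of time for which each eye's grating is seen, and the vertex group shows how far that balance moves with adaptation and nonspecific stimulation.

Because stimulation is still acting at retest, it might affect rivalry directly. However, altered switching speed or keypress timing would apply to both eyes and largely cancel in that balance. To mimic a smaller shift, it would have to favour the normal-movie eye's grating selectively. The frontal eye field is not organised by eye of origin, and both gratings occupy the same location, so this is an unlikely explanation.

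You could reasonably conclude that the right frontal eye field contributes causally to the dominance shift produced by attending to one eye's movie, consistent with a role in top-down attention. The parietal comparison supports site specificity, although it does not show that the intraparietal sulcus plays no part.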